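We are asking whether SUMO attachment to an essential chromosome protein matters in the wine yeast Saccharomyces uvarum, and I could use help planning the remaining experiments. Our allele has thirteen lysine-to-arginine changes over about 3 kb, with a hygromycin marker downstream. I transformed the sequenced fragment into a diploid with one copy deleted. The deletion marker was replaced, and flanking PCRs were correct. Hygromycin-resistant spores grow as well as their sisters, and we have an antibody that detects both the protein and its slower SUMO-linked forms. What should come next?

Start by finding out how many of the thirteen changes those spores carry. The undeleted chromosome could have restored lysine codons through recombination or repair as the fragment integrated. Your PCRs and marker tests would miss this, and a partial mutant could grow well even if the full mutant were lethal. I know of no reliable loss rate, so check directly.

1. Extract genomic DNA from haploids of several independent transformants and sequence the entire gene. Examine every change, with particular care at the 5′ end, which is farthest from your marker. Double peaks suggest an additional wild-type copy. Hold off on interpreting growth until this is done.
2. Score tetrads for four living spores and 2:2 hygromycin resistance. Keep any diploid whose resistant spores die, and sequence its integrated allele, because it may be the complete mutant.
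3. Label strains by their sequenced genotype. A restored lysine has not been tested, and its return is no proof of importance.
4. If lysines repeatedly return, clone the full allele with its native promoter into a centromeric vector maintained in your strain. Transform the deletion heterozygote, sporulate, and select haploids with both deletion and plasmid. This bypasses integration, but verify the allele once more. Use the wild-type gene in that vector as the control, since copy number varies.
5. Blot at least three independent samples, lysed under denaturing conditions to preserve SUMO. Calculate (mutant shifted/mutant total) ÷ (wild-type shifted/wild-type total) within each gel. The shift is only a proxy for modification and may not vanish.
6. Examine chromosome segregation timing, protein localization, and backgrounds with parallel pathways disabled, since colony size can hide mild defects.

Should the verified mutant grow normally, you can say that SUMO attachment at the confirmed lysines is dispensable in the conditions tested. Attachment elsewhere on the protein may still have a role.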